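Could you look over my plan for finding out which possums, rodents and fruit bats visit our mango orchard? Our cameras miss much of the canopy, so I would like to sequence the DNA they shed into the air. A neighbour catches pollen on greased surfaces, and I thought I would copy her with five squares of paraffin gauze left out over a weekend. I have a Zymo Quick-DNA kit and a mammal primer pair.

The most useful change is to buy dry sterile cotton gauze together with a DNeasy Blood & Tissue kit. Grease holds pollen well, but your catch must also come through extraction and PCR. Paraffin gauze may give you only about half as many vertebrate taxa, and cotton processed with your Zymo kit may do little better. Do not try sticky plate seals instead, because they produce stubborn non-specific products.

Fix 7.5 cm squares to decontaminated steel rings, open to wind and falling dust. Put out more than a dozen, since five could miss half of what a dozen would find. Retrieve them after two days and store them at −20°C. Give each intact square an hour of lysis with no beads, and elute twice in 50 µL, waiting five minutes before the first spin.

Add a human blocker to your mammal reactions, run a general vertebrate pair as well, and pool triplicates. This advice has a slim evidence base, so plot wild taxa against collector number in your orchard and add collectors if the line keeps rising.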